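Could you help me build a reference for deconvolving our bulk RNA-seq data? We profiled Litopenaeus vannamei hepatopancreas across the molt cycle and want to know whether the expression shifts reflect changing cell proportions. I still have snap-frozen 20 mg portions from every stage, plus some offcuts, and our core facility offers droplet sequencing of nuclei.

The usual preparation involves five to ten minutes of chopping in Tween-salt-Tris buffer, which overtreats this material. Thawing has already uncovered the nuclei, so Tween attacks them directly. Any cell type lost this way will be missing from your reference, and its bulk signal may be assigned to others.

Use a detergent-free solution of 75 mM NaCl, 5 mM Tris-HCl (pH 7.5), 0.5 mM CaCl₂ and 11 mM MgCl₂. Supplement it with 0.01% BSA for chopping, or 40 U/mL RNase inhibitor for washing.

Let each portion thaw in 1 mL of chopping solution on ice while you cut it for one minute. Triturate for half a minute with a P1000 and another half with a P200. Immediately clear debris through 40 µm and then 20 µm strainers. Rinse with 1 mL more, add 3 mL of washing solution, pellet (500 g, five minutes, 4°C) and take up in 400 µL.

These timings are working values, so confirm intact outlines in stained nuclei from offcuts. Then sequence every stage, derive cell-type signatures and validate deconvolution against the matching bulk samples.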